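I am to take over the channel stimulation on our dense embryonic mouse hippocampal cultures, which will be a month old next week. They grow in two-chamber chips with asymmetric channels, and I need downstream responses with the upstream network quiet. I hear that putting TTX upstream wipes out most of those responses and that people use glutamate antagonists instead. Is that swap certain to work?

I should use CPP plus CNQX upstream at 50 µM, as the best bet rather than a guarantee. For these cells at this age, I can expect upstream responses to disappear and downstream evoked spiking to stay close to baseline. TTX costs roughly nine responses in ten, even against counterflow, with nothing amiss in the downstream spontaneous rate.

What stops me calling it certain is that the comparison is uneven. The TTX expectation comes from cultures around three months old, scored by network responses, while the antagonist expectation comes from younger ones, scored by spikes. Either difference could account for some of the gap. Most likely TTX reaches the channels and disables the axons being stimulated, though older networks might simply need upstream bursts to respond.

I don't have to settle that, because my cultures fall within the three to seven weeks where the antagonists are known to preserve responses. I'll record a baseline and a sham exchange, add the antagonists with the downstream level about 2 mm higher, wait 20 minutes and stimulate, watching upstream for leftover spikes.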